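In a polyploid, a plant homozygous for an insertion can still give a "wild-type" PCR band. When the insertion makes both target copies too long to amplify, the flanking primers can amplify a same-sized related locus instead. The usual approach calls any plant with both an insertion-junction band and a flanking band hemizygous, so it can miss every homozygote in a family.

The false band likely comes from a homeolog, the corresponding locus in another subgenome. The same primers give on-target reads in hemizygous siblings, so one plant's correct sequence does not vouch for another. In practical experience, even primers verified beforehand by sequencing can fail this way.

When a selfed family lacks the expected homozygotes, do the following.

1. Sequence the flanking and junction products from the two-band plants themselves. This costs two reads per plant. Include a wild-type flanking product.
2. Align each flanking read with the genomic part of the junction read, covering bases that distinguish related copies. A match supports hemizygosity. Consistent mismatches mark an off-target band and, if the wild type matches, a probable homozygote.
3. If products are off target, redesign the primers with both more 3' mismatches to the homeologs and a wider interval. Score carriers that now lose the flanking band as homozygous, provided the wild type and on-target siblings keep it.

To check an unproven assay at any locus with close copies, genotype at least 12 carriers from a selfed hemizygote. If about a third lack the flanking band, keep the assay. If few or none do, follow the steps above, because counts cannot distinguish hidden homozygotes from absent ones.

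If every carrier gives an on-target band, suspect an abnormal insertion, and first try another one. This pattern can accompany a junction that will not amplify. Its cause is unknown, and a lethal deletion or rearrangement is an untested explanation.

False hemizygous calls are established at one T-DNA insertion site in hexaploid Camelina sativa, where some other sites genotype normally. Do not assume that other polyploids or duplicated regions in diploids are safe.

Score two bands as hemizygous when a confirmed homozygote, or about a third of sibling carriers, gives no flanking band under the same conditions, or when the carrier comes directly from a cross to wild type. Otherwise, if the locus has close copies, sequence that plant's own "wild-type" band before making the call.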